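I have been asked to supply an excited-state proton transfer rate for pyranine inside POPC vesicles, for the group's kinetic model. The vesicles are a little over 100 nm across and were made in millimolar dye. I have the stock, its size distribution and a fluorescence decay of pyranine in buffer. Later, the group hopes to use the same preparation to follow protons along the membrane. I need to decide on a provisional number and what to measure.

My instinct is to enter the bulk value, 9 ns⁻¹, for such a hydrophilic dye in so wide a cavity. But it faces tens of millimolar lipid in there and probably interacts with it, so I should expect about half that. The evidence is thin, so I will measure it. I will gel-filter just beforehand, because outside dye would mask the slowing, then fit the initial decay with the instrument response, floating the rate from 5 ns⁻¹. The surface project needs a lipid-tethered probe, since trapped dye can miss interfacial transfer despite being slowed.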